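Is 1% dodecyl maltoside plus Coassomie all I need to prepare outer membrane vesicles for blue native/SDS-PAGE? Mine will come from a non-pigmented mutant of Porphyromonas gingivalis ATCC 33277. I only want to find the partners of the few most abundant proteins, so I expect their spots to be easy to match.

Wash the extract first. Otherwise it smears, and even abundant partners can fail to show as aligned spots. Start by diluting it about tenfold in cold native sample buffer with 0.5% dodecyl maltoside, then spin it back to its original volume on a 100 kDa ultrafilter, cold, at around 3,000 × g. Recheck the protein concentration and look for your targets in the filtrate. One wash gives far better resolution in your background, so do it once, add 0.5 µl of 5% G-250 per 20 µl, and load.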